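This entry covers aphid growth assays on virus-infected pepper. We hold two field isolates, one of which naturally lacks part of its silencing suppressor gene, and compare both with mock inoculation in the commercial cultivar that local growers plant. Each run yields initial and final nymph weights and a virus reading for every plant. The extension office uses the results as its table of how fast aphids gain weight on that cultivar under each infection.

Weighing is sufficient for this job. It becomes misleading when a mutant host is used to equalize viral titers and the outcome is taken to explain normal infection. Such a host can replace feeding deterrence with toxicity at a similar growth rate, and telling them apart takes feeding recordings and transfers to healthy plants. Here the assay plant is the crop itself, and the office needs net growth, whatever its cause. Follow the standard procedure.

1. Sow the plants together and assign them randomly to mock or either isolate. Intermix them on the bench so that light and temperature do not track treatment.
2. Confirm infection, and check that mocks are clean, because failed inoculations dilute the effect. Record titers without adjusting for them, since an isolate's accumulation is part of what aphids encounter in the crop.
3. Collect at least 24 one-day-old nymphs per treatment from a single colony. Growth changes with age, so the cohort must be uniform.
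4. Weigh each nymph on a microbalance and cage it on its own plant, at a fixed leaf position. This keeps replicates independent and leaf age comparable.
5. Reweigh after five days. Log deaths and escapes separately, because survivors' weights alone can make a poor host look good.
6. Calculate relative growth rate as (ln final weight − ln initial weight)/5, which expresses gain in proportion to size.
7. Compare the three treatments by analysis of variance, including run as a block when pooling runs. Give means and differences with confidence intervals so that the office can see their precision.
8. Label the table with cultivar, isolate, aphid clone and temperature, because the rates may not carry over to other combinations. Describe each difference as the net effect of that infection on aphid growth.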